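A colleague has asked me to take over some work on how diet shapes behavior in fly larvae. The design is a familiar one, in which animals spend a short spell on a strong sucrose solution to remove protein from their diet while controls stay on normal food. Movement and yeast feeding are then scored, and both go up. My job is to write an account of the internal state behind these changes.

The strength of the sugar is what catches my attention. Around 20%, sucrose pulls water from larvae, and within 90 minutes they will drink about twice their normal amount. I may have two internal states to describe, each driving a different behavior.

Adding a group starved on wet paper will help only if I measure consumption. Both deprived groups should move faster and want yeast, whereas only the sugared animals should want extra water.

The deciding experiment is to return one resource at a time. I'll allow sucrose-treated larvae a quarter of an hour on water, with no protein, then score movement and yeast feeding separately against fed animals and animals kept on sugar. Washes must stay short so that they don't become a drink. Whatever returns to baseline points to water balance, and whatever persists may be nutritional.

I expect crawling to recover, though that expectation covers baseline locomotion after 90 minutes at 20%. Other conditions need their own test. Even then, I will be inferring dehydration, and I cannot exclude a contribution from elevated blood sugar.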